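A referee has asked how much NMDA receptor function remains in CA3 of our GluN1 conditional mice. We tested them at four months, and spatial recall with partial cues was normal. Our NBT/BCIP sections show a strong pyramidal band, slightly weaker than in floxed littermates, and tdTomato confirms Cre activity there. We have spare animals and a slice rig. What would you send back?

I would send the proportion of CA3 neurons that lack synaptic NMDA currents. A strong band can hide loss in roughly half the cells, since the precipitate builds nonlinearly and deleted cells sit among expressing ones. Those that remain may be enough for recall. That rough size rests on limited evidence and does not predict your line. Counting tdTomato cells could overstate loss, because the reporter needs one recombination event and the knockout needs two.

Use several four-month-old mice of each genotype. Hold neurons near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers, and confirm clear spontaneous events. Wash in 20 µM NBQX. If slow events remain and 50 µM D-AP5 then removes them, the cell is positive. If there were only fast events and NBQX silenced them, it is negative. Virtually all littermate cells should be positive.

Give the referee negatives over cells tested, the number of mice, and an exact binomial interval, allowing for clustering within mice. Avoid relying on mean currents, which cannot separate mosaic loss from uniform weakening.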